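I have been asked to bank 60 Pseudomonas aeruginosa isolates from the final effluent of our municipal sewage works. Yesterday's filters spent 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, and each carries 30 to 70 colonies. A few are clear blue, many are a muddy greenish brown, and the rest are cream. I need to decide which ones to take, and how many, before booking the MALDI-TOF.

Those muddy colonies matter most. In effluent, true P. aeruginosa is usually brown-tinged, while purely blue or green colonies are mostly other organisms. I will therefore pick about 90 across blue, green and brown. Growth on a filter does not prove growth on the agar itself, so I will restreak each directly on the same medium, incubate identically, and identify those regrowing in these colours. Roughly a quarter should fail, cheaply removing impostors while sparing almost all true isolates. The evidence is limited, so my first batch will guide further picking.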